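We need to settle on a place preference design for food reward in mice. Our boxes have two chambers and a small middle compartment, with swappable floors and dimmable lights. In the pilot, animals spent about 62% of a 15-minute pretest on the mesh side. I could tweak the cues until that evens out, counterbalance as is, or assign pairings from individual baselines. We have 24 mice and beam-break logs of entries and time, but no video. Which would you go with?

I'd tweak the cues briefly, then counterbalance. A 62% preference is workable, but it leaves less room for an increase on mesh, while gains on the other floor could reflect fading aversion. Check the denominator too: if it includes middle time, the bias is larger than it sounds.

1. Dim the non-mesh side slightly or try another floor, aiming for 45 to 55% of side-chamber time. Use the pilot mice if possible.
2. Habituate, then pretest for 15 minutes, with a preset exclusion such as over 80% on one side.
3. Pair food with mesh for 12 mice and the other floor for 12, matching groups on baseline and sex.
4. Run eight daily 30-minute sessions, alternating food and an empty dish, with order counterbalanced. Offer the food in home cages beforehand to overcome neophobia.
5. Test for 15 minutes without food, at the same hunger level as the pretest. Analyse the change in paired minus unpaired time, with floor as a factor. Beam breaks are enough for this.

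If two rounds of tweaking don't help, counterbalance as is. I'd assign by individual baseline only if preferences are strong and repeatable, and then include a no-food control, because pairing with the less preferred side produces apparent conditioning through regression to the mean.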